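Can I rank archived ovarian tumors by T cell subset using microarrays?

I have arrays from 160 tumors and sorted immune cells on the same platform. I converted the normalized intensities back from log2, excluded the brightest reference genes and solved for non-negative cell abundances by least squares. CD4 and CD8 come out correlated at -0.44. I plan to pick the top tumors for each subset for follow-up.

Unlogged intensities span orders of magnitude, so a few very bright genes can control a squared-error fit. Genes bright only in tumors escape your reference filter and can raise one T cell estimate at its lookalike's expense. Before ranking, collect the brightest remaining signature gene from every tumor array. Exclude that entire collection from both matrices and solve again, repeating until the correlation is above -0.3. Rank on those estimates, provided subset markers remain. Crossing this heuristic threshold does not establish accuracy, so stain some of the archived blocks for both subsets.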